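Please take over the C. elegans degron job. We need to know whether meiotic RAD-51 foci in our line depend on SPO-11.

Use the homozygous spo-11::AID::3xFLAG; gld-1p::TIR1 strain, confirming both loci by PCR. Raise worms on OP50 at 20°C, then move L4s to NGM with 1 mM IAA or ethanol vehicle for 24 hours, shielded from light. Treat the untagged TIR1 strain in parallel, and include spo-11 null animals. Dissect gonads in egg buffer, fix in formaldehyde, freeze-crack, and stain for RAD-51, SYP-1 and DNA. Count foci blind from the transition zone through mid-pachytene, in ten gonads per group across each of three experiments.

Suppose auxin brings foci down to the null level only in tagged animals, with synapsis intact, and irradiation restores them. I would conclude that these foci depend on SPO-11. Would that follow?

A RAD-51 focus marks protein assembled on single-stranded DNA, so I can imagine losing foci through fewer breaks, failed loading or poor staining. If these foci were independent of SPO-11, depleting it should leave them in place, unless the treatment suppressed them by another route.

Auxin itself, or activated TIR1 acting on other proteins, could be such a route. The untagged TIR1 animals receive the same exposure and keep their foci, which argues strongly against both. The tag might weaken SPO-11, but tagged animals on vehicle supply the baseline from which foci fall. Restoration by irradiation then shows that depleted germ cells can still process breaks, load RAD-51 and be stained. Intact synapsis makes a general failure of meiotic entry unlikely, and it is expected because worms can synapse their chromosomes without programmed breaks.

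I also wonder about timing, since nuclei move along the gonad and could carry breaks made before treatment. At a rough pace of one row per hour, 24 hours should renew much of the scored region and allow earlier breaks to be repaired. More importantly, lingering breaks or incomplete degradation would leave extra foci, so neither could explain a fall to the null level. For the same reason, I do not need to see the FLAG signal disappear to interpret this outcome. Replication-associated foci could contribute background, but scoring begins at the transition zone, and the null shows how much remains without SPO-11.

Could degradation take a bound partner along with SPO-11? That is conceivable, but the genetic null independently gives the same phenotype, and the claim concerns dependence without specifying catalysis. Nor does it require that every last break has vanished.

With those results, I would be highly confident that the foci above null background in the scored region depend on SPO-11. The risk that auxin toxicity or defective RAD-51 loading explains their loss is small, so I would go ahead as planned and draw that conclusion.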